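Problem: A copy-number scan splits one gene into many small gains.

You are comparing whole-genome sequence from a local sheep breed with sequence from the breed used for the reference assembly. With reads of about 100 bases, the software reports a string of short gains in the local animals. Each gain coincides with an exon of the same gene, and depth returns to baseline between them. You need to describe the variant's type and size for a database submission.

Likely causes: The animals may carry a retrocopy, which has no introns. They may instead carry a full duplicate whose introns have changed so much that short reads no longer map to them. Depth cannot distinguish these, even when gains stop neatly at splice sites, because conservation can stop there too. Adding up the gains may greatly understate the variant's size.

Procedure:

1. Normalize each animal to its mean genomic depth. Divide carrier by noncarrier values to obtain R, treating exons and introns separately. At a single-copy diploid locus, exonic 2R − 2 approximates the added copies. Inspect the controls, since low coverage there raises R artificially.

2. Obtain long reads from carriers and noncarriers and apply a genomic aligner. Call a full duplicate when the gain extends through the introns and those introns hold many more variants than the exons. This hints at an old copy with selectively conserved exons, but does not show that it works.

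3. Collect candidate long reads, with the clipped and unmapped ones, and realign them using a splice-aware program such as GMAP. Direct exon joins support a retrocopy. Default NGM-LR or BLASR runs can overlook one, so do not dismiss a gain that disappears in step 2. Retain both alignments, because the splice-aware run may leave most ordinary reads unplaced.

4. If long reads are unavailable, search for exon-exon junctions unique to carriers. Assemble clipped tails and unmapped mates from exonic reads to learn whether the next exon or an altered intron follows. Clipping alone is uninformative. This fallback rests on reasoning, whereas the comparison of read types has been demonstrated.

5. Verify that the structure explains every alignment and recurs in other carriers. Without structural evidence, submit an exon amplification, state both possible causes, and leave the total size undetermined.

Limits: These failures are known from one group of fishes. How often they occur, and at what divergence, is unmeasured, so rely on the reads at your own locus.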